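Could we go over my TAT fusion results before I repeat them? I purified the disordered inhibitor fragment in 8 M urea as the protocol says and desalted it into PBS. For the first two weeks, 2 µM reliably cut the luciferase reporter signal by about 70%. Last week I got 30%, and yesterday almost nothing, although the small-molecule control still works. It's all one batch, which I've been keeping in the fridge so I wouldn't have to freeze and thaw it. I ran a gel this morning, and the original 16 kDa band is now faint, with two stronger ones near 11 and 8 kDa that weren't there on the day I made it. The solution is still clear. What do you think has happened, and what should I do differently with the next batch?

Your fusion has almost certainly been cleaved by trace protease in the fridge. Disordered proteins and the basic TAT segment are easy targets, and separating TAT from the inhibitor prevents delivery. Discard this batch and treat the later results as invalid.

For the next one:

- Keep the urea purification, wash the column thoroughly, and add cation exchange to remove more protease.
- Desalt cold into PBS with 10% glycerol, then filter through a low-binding 0.22 µm membrane, since microbes also supply proteases.
- Snap-freeze single-use aliquots that day and store them at −80 °C. One thaw is much safer than weeks at 4 °C.
- Confirm that a thawed aliquot gives the 16 kDa band and about 70% inhibition, using a matched buffer control.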